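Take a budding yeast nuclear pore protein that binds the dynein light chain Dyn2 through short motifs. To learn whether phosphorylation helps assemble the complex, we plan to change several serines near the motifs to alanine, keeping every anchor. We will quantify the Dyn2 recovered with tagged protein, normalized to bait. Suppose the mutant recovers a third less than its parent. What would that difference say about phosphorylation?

Call parent binding P and mutant binding M. Alanine removes any phosphate and also changes the side chain, so P − M contains both effects. Intact anchors do not guarantee that the second is zero. In human 53BP1, a flanking alanine reduces DYNLL1 binding, probably by weakening the site directly, and the yeast protein must be checked for this.

Let P₀ and M₀ be binding after confirmed, complete dephosphorylation. Adding and subtracting them gives:

P − M = (P₀ − M₀) + [(P − P₀) − (M − M₀)].

The first term compares proteins without phosphate. If it is positive, the residue itself matters. The bracket is the difference in their responses to phosphatase. If P₀ = M₀ = M, with P higher, phosphate at the mutated site probably matters. The supposed loss supplies only the sum and cannot distinguish these cases.

Therefore map each predicted footprint, the entire stretch Dyn2 holds, and obtain all four values for substitutions inside it, singly and combined. Use an anchor-disabled control to set the floor. If a flanking change weakens binding, first try a multi-site mutant leaving the footprints untouched, and confirm that it binds like the parent.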